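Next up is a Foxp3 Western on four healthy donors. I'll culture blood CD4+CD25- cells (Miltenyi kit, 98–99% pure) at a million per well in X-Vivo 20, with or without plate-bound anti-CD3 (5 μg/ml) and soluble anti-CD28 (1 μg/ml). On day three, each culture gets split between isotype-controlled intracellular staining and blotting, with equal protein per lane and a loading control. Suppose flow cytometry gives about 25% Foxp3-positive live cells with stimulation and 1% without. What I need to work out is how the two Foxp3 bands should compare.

The stimulated lane should have a much stronger Foxp3 band, at roughly 50 kDa and possibly as a doublet of splice forms. Conventional human CD4 cells switch on Foxp3 after activation, and day three is a good time to see it.

Could loading by protein erase the difference? Activated cells enlarge, so the stimulated lane will contain fewer cell equivalents. Each positive cell may also hold less Foxp3 than the few residual regulatory cells in the resting culture. Together, though, these effects would have to cancel a 25-fold difference in frequency. Allowing roughly two to three times more protein per cell, and half as much Foxp3 per positive cell, still leaves about a four- to sixfold increase.

So the expectation holds. Each donor should give a clear band with stimulation and a faint or undetectable one without. I'll compare lanes within each donor against the loading control, expecting agreement with flow cytometry in direction, though not necessarily a 25-fold ratio.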